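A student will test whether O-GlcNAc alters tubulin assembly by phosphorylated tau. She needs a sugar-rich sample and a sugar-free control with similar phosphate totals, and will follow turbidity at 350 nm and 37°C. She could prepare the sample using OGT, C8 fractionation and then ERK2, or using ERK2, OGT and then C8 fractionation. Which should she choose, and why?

The routes differ in whether sorting precedes or follows a reaction with numerous products. Sorting on a weak signal tends to fail once other differences compete with it.

The weak signal here is GlcNAc's effect on retention, and the competition probably comes from mixed phosphoforms. The second route offers matched phosphate and about 1.4-fold more initial glycosylation, but she could not remove poorly glycosylated molecules, which would dilute any effect on assembly.

She should choose the first, because C8 enriches glycosylated tau before phosphorylation and not detectably afterward. After three days with OGT, she should pool narrow fractions by mass and recycle the poor ones once. She should then treat the desalted pool and the control at 100 µM with ERK2 and Mg-ATP for five hours at 37°C. Both should acquire about 17–19 phosphates, which she can confirm at 80 Da apiece.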